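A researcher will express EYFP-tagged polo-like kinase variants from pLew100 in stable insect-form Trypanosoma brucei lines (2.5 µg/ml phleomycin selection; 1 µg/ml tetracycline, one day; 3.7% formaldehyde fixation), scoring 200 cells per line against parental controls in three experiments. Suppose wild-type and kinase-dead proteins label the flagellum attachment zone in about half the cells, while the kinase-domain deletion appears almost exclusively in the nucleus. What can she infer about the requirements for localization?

The telling detail is that inactivating the kinase domain and removing it give different results. The kinase-dead protein retains the folded domain and its binding surfaces, whereas the deletion loses these along with catalysis. The comparison therefore separates the domain's presence from its activity.

Stable pLew100 lines can differ in expression, so could abundance explain the pattern? Excess protein might saturate sites at the flagellum attachment zone and spill elsewhere, but the zone should then remain labelled, with more signal in the cytoplasm. Scarce protein should give a fainter version of the normal pattern. Neither readily produces an almost exclusively nuclear signal, particularly across hundreds of cells whose individual expression levels vary. Abundance could shift the percentage scored positive somewhat, but it is a poor explanation for this change of compartment. Labelling in only about half the cells is also reasonable for a cell-cycle-regulated kinase in an asynchronous culture.

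She can infer that the protein's own catalytic activity is unnecessary for localization to the attachment zone in these cells, which retain their endogenous kinase, while the region containing the kinase domain is required. The remaining portion, including the polo boxes, is insufficient to maintain that localization. Its nuclear accumulation suggests an import or retention signal that is normally masked or overridden in the full-length protein. Expressing the kinase domain alone would show whether it is also sufficient for targeting.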